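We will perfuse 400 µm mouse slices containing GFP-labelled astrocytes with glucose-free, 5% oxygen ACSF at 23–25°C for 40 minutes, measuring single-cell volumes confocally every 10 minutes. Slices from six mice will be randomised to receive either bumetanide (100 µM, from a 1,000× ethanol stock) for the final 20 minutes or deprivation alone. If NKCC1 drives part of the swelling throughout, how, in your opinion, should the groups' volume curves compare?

Confocal volume measurement is simplest in cultured cells, where outlines are clear and drugs arrive almost immediately. Your slices offer neither advantage fully. Fine processes are unresolved, GFP bleaches and dilutes, and bumetanide must diffuse into the tissue. However, the imaging errors should be similar in both groups at matched depths, and cells shallow enough to image should receive drug within several minutes. I would expect a softened onset, with enough time left to see an effect.

The ethanol also deserves a thought, since only the treated group receives it. Your dilution gives 0.1%, or about 17 mM. That would matter for an impermeant solute, but ethanol crosses membranes rapidly and exerts almost no sustained osmotic force. Its membrane effects at this concentration are likely to be small beside those of energy deprivation and NKCC1 blockade. Adding 0.1% ethanol to the controls is easy, but I would not expect it to change the comparison.

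If NKCC1 contributes throughout, the curves should rise together through the 10- and 20-minute readings and then separate. Untreated cells should keep swelling, while treated cells swell more slowly or level off, giving a gap that may be modest at 30 minutes and clearer at 40. Treated cells should remain above baseline, because other uptake routes continue and blocking influx need not reverse earlier swelling. Compare the change from 20 to 40 minutes between groups, which estimates the bumetanide-sensitive contribution during that period.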